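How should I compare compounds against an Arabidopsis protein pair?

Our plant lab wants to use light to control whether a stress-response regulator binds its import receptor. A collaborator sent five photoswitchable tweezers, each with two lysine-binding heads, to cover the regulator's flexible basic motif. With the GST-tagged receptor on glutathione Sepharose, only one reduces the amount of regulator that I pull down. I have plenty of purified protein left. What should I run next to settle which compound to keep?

Run fluorescence anisotropy titrations on all five, without beads. Incubate 50 nM fluorescent motif peptide with a fixed 20 µM of tweezer first, since an established tight complex may not come apart. Then add increasing receptor, keeping both concentrations steady, and fit the apparent KD. Keep the compound that reproducibly raises it most over the solvent control.

Your four negatives may be real inhibitors, because these tweezers can bind glutathione Sepharose and mask their own effect. Evidence across proteins is limited, so check whether receptor-free beads stay yellow or retain regulator with each compound.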